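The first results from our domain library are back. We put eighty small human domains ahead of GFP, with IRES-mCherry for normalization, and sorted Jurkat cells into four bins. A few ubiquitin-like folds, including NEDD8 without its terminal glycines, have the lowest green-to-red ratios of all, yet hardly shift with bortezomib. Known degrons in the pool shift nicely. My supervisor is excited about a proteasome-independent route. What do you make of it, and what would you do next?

My best bet is that these fusions are poorly fluorescent or poorly made. A low ratio that ignores bortezomib doesn't yet show degradation, and an N-terminal domain can impair translation or GFP folding without affecting IRES-mCherry. Non-cleavable NEDD8 joined directly to GFP is nearly dark in mammalian cells, so it can be a proteasome substrate yet barely brighten as it accumulates. Check your junction first, though the other folds may behave differently. Your degrons show that the drug worked, but there is another catch: constructs deep in the bottom bin can rise severalfold without leaving it.

I'd retest NEDD8 and two other hits individually, alongside GFP alone and a known degron:

- Measure unbinned ratios after 6 hours with DMSO, 100 nM bortezomib, 1 µM TAK-243 or 100 nM bafilomycin A1, gating on live cells and subtracting autofluorescence. Rescue would implicate the proteasome, ubiquitination or lysosomes, respectively.
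- Blot soluble and pellet fractions of the same samples for GFP. If the band rises without fluorescence, flow is missing the rescue. Plenty of protein with little fluorescence suggests misfolding, especially if it is in the pellet.
- Run a cycloheximide chase at 50 µg/mL, blotting at 0, 0.5, 1, 2, 4 and 6 hours. A scarce but stable band points to poor synthesis.

If synthesis or folding looks responsible, give the constructs identical starting codons and a longer linker (eight residues can suffice for NEDD8), or move the domain to the C-terminus. Then recheck fluorescence against band intensity in Jurkat cells. If bands are too faint to chase, use pulse labelling. Rapid loss that persists under verified proteasome inhibition would justify your supervisor's excitement.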